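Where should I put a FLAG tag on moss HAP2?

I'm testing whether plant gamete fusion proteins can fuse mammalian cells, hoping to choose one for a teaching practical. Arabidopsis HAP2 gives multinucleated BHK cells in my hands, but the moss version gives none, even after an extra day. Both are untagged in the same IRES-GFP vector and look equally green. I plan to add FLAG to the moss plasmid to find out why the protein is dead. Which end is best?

Calling it dead now could mean discarding a protein that works weakly. An IRES-GFP behind the gene can leave a marginal fusogen with no visible syncytia, and waiting longer may not help. GFP is translated separately, so equal brightness doesn't establish adequate HAP2. Arabidopsis HAP2 may simply have activity to spare.

Hold off on FLAG, which could disturb expression or localization while leaving the cassette in place. **First put each untagged HAP2 into the same plain vector, with no other coding sequence on its transcript.** Transfect these beside your current plasmids and empty vector, using GFP in extra wells to follow delivery. Try 293T as well as BHK, with a known fusogen in each. Stain nuclei and F-actin at 18 and 48 hours.

If moss HAP2 repeatedly fuses cells only from the plain vector, it is a fusogen whose detection depends on the construct. If it still fails while controls work, report no detectable fusion and look into expression and surface delivery. Evidence for this problem is sparse and may not extend to HAP2, but the paired transfections will check your case.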